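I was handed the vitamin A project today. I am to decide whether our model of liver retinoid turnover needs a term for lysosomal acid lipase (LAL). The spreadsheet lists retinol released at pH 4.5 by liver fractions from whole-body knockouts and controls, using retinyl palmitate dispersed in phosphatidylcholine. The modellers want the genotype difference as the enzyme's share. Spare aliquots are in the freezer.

I cannot pass that difference on yet. Without anionic phospholipid, LAL underperforms while other acid lipases carry on, so the genotypes could look alike and I would wrongly delete the term. I will reassay the aliquots with 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar, alongside the old emulsion, to see whether they separate. For each, I will subtract the rate with 20 µM Lalistat 2 from the vehicle rate. The modellers will get that LAL estimate and the resistant remainder separately, both labelled as activities under assay conditions.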